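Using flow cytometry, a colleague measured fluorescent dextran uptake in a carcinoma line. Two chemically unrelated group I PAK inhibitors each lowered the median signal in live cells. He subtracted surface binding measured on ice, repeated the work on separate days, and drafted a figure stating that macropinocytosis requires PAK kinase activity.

Test whether the uptake defect survives PI3K co-inhibition before keeping that statement. Kinase inhibitors leave PAK able to bind Rac and other partners, and in fibroblasts it appears to pile up and push PI3K signalling too high. Unrelated compounds would share this effect because it arises from the intended target.

Your line may behave differently, as reports conflict and these drugs decrease phospho-AKT in some cancer cells. Begin by blotting phospho-AKT against total AKT and imaging cortactin rings and spreading, with and without drug. Go on even if phospho-AKT decreases, since a blot can miss local PIP3 patches.

Next, measure uptake with vehicle, PAK inhibitor, LY294002 (initially 10 µM) and the pair. Read the LY294002-only sample first. Macropinocytosis often needs PI3K itself, and if uptake collapses there, this comparison cannot answer your question.

Otherwise, establish that the pair keeps PAK inhibited and removes any excess signalling, then compare it with LY294002 alone. A smaller PAK inhibitor effect suggests that PI3K explains part of the loss. Whatever remains supports a catalytic role, though it falls short of proof.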